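Merging parts that behave differently can bury a strong effect. I read that when real and rubber hands are stroked together, using a wrong-sided rubber hand weakens the sense of owning it but largely spares the doubled touch. A combined rating blurs the loss.

Neurons under alternating current offer a harsher version. Some fire at two opposite phases of the cycle, which cancel in the usual timing score. Plotting the spikes by phase reveals the response that the score conceals.

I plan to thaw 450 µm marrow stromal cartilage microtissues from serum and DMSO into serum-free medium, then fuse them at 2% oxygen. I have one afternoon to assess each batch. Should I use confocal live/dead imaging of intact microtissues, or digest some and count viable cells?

Counting would merge surface with core, letting the larger part dominate. Nothing cancels here, so the questionnaire is the closer match. A dead rim 10 µm thick would read as 87% viable, and I would approve it. I choose imaging.

I must also change the thaw. Direct dilution can kill that rim, presumably by abruptly lowering protein osmotic pressure, and fusion preserves the damage as weakly stained, glycosaminoglycan-poor seams. Each 1 mL vial will get 10 mL of warm, DMSO-free medium with 90% serum, then five minutes each at 50% and 10%, before serum-free medium. I will include unfrozen controls, since stromal constructs may still stain slightly paler.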